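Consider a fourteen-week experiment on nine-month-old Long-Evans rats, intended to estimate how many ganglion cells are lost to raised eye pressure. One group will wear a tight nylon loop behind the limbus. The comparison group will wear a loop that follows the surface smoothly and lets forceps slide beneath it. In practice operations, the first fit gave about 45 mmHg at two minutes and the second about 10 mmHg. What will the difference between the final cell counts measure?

The comparison loop touches the conjunctiva and stays there for fourteen weeks. Such loops apparently tighten, often bringing pressure to 20 mmHg or more by weeks three to five, even after eye growth ends. Forceps clearance and the two-minute reading both precede this change.

Let N be the healthy count, D the fraction lost with tight loops, p the fraction of controls turning hypertensive, and d their fractional loss. Then:

Experimental mean = N(1 − D)

Control mean = N(1 − pd)

Difference = N(D − pd)

The desired effect, ND, is underestimated by Npd, however many rats you add. Since p may be around half, the design must reduce it.

First, tie shams very loosely, confirming visible gaps above the conjunctiva after the final throw. Second, because slack does not make p zero, allow spare rats and measure awake pressures weekly at one hour. Require in advance that at least 80% of each sham's readings fall below 20 mmHg, check trends, and report exclusions.

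Evidence is limited and no gap size is established, so copy photographed pilot loops that stay normotensive for at least five weeks.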